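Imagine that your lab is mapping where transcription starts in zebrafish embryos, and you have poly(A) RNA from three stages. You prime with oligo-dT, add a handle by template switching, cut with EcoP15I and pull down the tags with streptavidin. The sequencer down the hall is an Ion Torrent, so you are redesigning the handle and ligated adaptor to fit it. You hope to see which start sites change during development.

Put 5′ biotin-TEG on the oligo-dT primer, just as you do on the switching oligo. I know that sounds backward. Why label the end you want to throw away? The reason is that a naked primer can make junk containing its own sequence, and this modification holds that junk down. It happens in the tube, so changing sequencers does not remove the concern.

Here is one untested idea about why. The enzyme copies the primer, reaches its free end and hops onto the switching oligo. Now the junk has biotin and the handle, everything it needs to pass for a tag. A bulky group could obstruct the hop.

And what about the poly(A) ends you have just invited onto the beads? Follow them into PCR. They have no switching handle, so real tags should outgrow them. If your redesign gives both oligos one handle, or relies solely on beads, that protection disappears.

We have little evidence on how much you gain. Split one RNA sample, try the primer with and without the modification, and compare the proportion of untrimmed reads containing it, forward or reversed.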